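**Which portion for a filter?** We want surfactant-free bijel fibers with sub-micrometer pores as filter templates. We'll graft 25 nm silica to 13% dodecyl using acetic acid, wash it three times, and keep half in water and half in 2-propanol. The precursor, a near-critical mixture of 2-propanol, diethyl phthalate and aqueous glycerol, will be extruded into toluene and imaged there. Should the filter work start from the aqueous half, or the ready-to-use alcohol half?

**Best answer:** Fibers in toluene scatter too much light for confocal imaging, so image a spare piece in hexane containing 5 vol% pentanol and saturated with cetyltrimethylammonium bromide.

To choose between the halves, I'd ask what condition the particles are in when they leave water. Counting washes doesn't establish that, and a change of solvent can preserve a surface's earlier state when you expected it to be erased.

Here the grafting catalyst holds the washed dispersion near pH 3, and the effect on charge survives in 2-propanol. Your alcohol half would give pores around 10 µm, far too open for your filter. You might expect weakly charged particles to adsorb faster and give finer pores, but the reverse result holds, and nobody has established why.

Take the aqueous half, because you can still set its pH. Add 0.1 M NaOH until the meter reads 8, staying well below 10, where silica dissolves. Only then centrifuge and redisperse twice in 2-propanol, finishing at 30–40 wt% solids. Cast with 16 wt% particles, and expect roughly tenfold finer pores. Measure them from center to edge before making filters, since a fine rim can conceal a coarse core.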